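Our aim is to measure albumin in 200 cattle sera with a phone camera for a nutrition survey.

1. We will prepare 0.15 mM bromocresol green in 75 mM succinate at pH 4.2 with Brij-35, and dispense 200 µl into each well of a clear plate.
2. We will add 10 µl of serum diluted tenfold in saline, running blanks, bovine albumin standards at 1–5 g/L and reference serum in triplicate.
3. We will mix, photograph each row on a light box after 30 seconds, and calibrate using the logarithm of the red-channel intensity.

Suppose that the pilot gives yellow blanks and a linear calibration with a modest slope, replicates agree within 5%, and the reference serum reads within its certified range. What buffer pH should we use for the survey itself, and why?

The modest slope is the only result that might tempt me to change the pH, so I want to know whether it signals a chemical problem. At pH 4.2, most free bromocresol green is in its yellow form. Albumin binds and stabilizes the blue form, which absorbs red light. Yellow blanks and a red signal that falls with increasing albumin are therefore what I would expect from a working reagent.

I next check the amounts. Serum containing 35 g/L becomes 3.5 g/L in saline, comfortably within the standards, which represent 10 to 50 g/L in the original serum. The top standard gives about 3.6 µM albumin in the well against roughly 140 µM dye. Dye depletion is unlikely, and the linear calibration agrees. Each well receives only 1 µl of actual serum, far too little to shift 75 mM succinate appreciably.

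The dye could also precipitate with protein or bind to globulins. Brij-35 helps keep the complex dissolved, and I would expect troublesome cloudiness to disturb the replicates or the calibration. Globulins matter in cattle with chronic inflammation, but they develop color more slowly than albumin, so photographing each row at 30 seconds already limits their contribution. The reference serum supports accuracy in a real serum matrix, although it cannot represent every animal.

That leaves the camera. Its red channel collects a broad band of wavelengths, including some that the complex absorbs weakly, and ordinary image encoding compresses intensity differences. Together with the short light path through a well, these would readily produce a modest slope. What matters is whether that slope supports adequate precision, and agreement within 5% suggests that it does for a nutrition survey.

Raising the pH would turn more of the free dye blue, darkening the blank without necessarily increasing the response to albumin. Lowering it would reduce a background that is already satisfactory, while altering binding and requiring fresh validation. I see no failure in the pilot that either change would fix.

I would use pH 4.2 for the survey and go ahead as outlined. I am quite confident in that choice, because it keeps the free dye mostly yellow while giving a linear, repeatable response that recovers the reference value.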